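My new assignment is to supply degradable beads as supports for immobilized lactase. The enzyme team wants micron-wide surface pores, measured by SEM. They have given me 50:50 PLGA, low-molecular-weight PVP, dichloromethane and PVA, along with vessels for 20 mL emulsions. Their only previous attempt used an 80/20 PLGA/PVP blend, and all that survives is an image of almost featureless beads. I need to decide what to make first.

That image can't tell me which way to move, because both too little and too much oil give poor pores. I need to locate the right oil-to-water ratio before touching the blend.

With 85:15 PLGA, I would expect micron-wide pores around 2–2.5% v/v, finer ones at 1%, and few or none from 3%. The useful range sits a little above the 1–1.5% of dichloromethane that water can dissolve, so a recipe designed to avoid saturation would probably undershoot. That guidance has a narrow basis, and my 50:50 grade could shift it.

My first guess is 0.02 × 20 mL, or 0.4 mL of oil, and I'll bracket it with 0.3, 0.5 and 0.6 mL. All four will use 200 g/L total polymer, 0.5% w/v PVA and one minute at 12,000 rpm. After overnight evaporation at room temperature, freeze-drying and washing, I'll measure several beads per batch and check for leftover PVP by FTIR. Only after fixing the ratio will I consider adding more PVP.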